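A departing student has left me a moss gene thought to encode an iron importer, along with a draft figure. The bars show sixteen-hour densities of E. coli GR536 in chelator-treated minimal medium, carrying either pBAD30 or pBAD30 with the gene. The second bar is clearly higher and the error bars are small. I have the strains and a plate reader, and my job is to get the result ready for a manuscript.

Writing this up now could credit the gene with iron uptake when it merely spares cells from their vector. GR536 contains prophage ϕ80, and empty pBAD30 promotes early lysis, with phage levels rising roughly a thousandfold or more. Disrupting the cloning site reduces lysis, so small error bars prove nothing about function.

First, and most importantly, I will test the control. The plate needs plasmid-free host, empty vector, the moss construct, and an unrelated insert or cloning-site deletion, ideally with an inactive moss mutant too. Poor growth confined to empty vector would mean the rescue is probably false.

Second, I will collect OD600 every six minutes and search linear plots for pauses or drops below about 0.25. By sixteen hours, survivors may have regrown.

Third, I will repeat this in replete medium, where continued lysis would be hard to blame on iron shortage.

Fourth, I will centrifuge samples from around the pause and spot tenfold supernatant dilutions onto soft-agar lawns of a sensitive strain and its matched ΔfhuA mutant. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. Dependence on FhuA would support ϕ80, and genome sequencing can confirm the prophage. I will count viable cells as well, since high titres can coexist with nearly normal growth. Titres cannot be used to correct the old bars.

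Fifth, if the control fails, I will remove the host's FRT-flanked resistance cassettes with FLP recombinase, which also reduces lysis, and switch to an inactive-insert or cloning-site-deleted control. The prophage stays and the mechanism is unknown, so I must verify that this control follows plasmid-free growth without an early collapse.

Finally, I will retest the moss gene in that host. The manuscript can claim complementation if it outgrows the validated controls specifically under iron restriction. A claim of transport must wait for direct iron-uptake data.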